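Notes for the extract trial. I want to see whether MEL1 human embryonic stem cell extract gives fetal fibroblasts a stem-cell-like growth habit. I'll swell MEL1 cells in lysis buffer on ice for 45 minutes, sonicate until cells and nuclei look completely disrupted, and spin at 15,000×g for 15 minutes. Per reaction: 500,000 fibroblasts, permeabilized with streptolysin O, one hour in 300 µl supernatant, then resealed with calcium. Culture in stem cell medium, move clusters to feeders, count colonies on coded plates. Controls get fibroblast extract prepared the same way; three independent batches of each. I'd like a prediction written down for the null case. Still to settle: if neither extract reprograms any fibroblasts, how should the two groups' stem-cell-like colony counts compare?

Only the MEL1 extract comes from cells that can form stem cell colonies by themselves, so any live carryover would mimic reprogramming in that group alone. To get there, a cell would have to survive 45 minutes of swelling, then sonication sufficient to break even nuclei, and then stay in suspension for 15 minutes at 15,000×g. Intact cells pellet within minutes at a few hundred g, so any missed under the microscope will be removed by the spin. Human embryonic stem cells also survive poorly as single cells, even when handled gently. With the supernatant drawn off clear of the pellet, carryover is not a realistic source of colonies.

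Both groups otherwise share the permeabilization, resealing, medium and feeders. These may produce some fibroblast clumps, but those should not expand into flat, compact, sharply bordered colonies, and coded plates keep borderline scoring even.

The null prediction is therefore that stem-cell-like colony counts will be zero or close to zero in both groups, with no consistent MEL1 excess across the three batches.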